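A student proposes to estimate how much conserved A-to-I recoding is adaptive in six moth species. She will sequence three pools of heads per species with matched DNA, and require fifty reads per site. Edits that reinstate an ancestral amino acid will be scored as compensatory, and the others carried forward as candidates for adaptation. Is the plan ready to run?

The scoring turns a statement about the past into a verdict on fitness. Whenever two processes leave the same trace, crediting that trace to one of them builds the conclusion into the data. Here, compensation reinstates old residues by definition. Adaptive editing should often do so too, since it needs two tolerable proteins. Her compensatory class may therefore contain useful sites, while her candidates may include sites that would now be better as G. The estimate could err either way.

The sequencing can proceed, but the analysis should retain all sites and estimate class sizes without labelling individuals. For each path, she should infer ancestral editing without the tested moth, then count sites edited above 10% and below 5%.

Suppose, for the arithmetic, that there are 1,000 strong recoding sites, 300 strong synonymous sites, and two weak recoding sites per weak synonymous one. If weak sites prefer A, and stronger unwanted editing is purged at least as efficiently, at most 600 strong recoding sites prefer A. Were editability worthless, at least 400 would prefer G. Background A-to-G rates of 1% for nonsynonymous and 6% for synonymous changes then imply at least 6 + 24 = 30 expected substitutions. She should simulate this null and test for a shortfall.

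Because the cephalopod findings conflict and moths may behave differently, she should also vary species sampling and the ancestral editing rule in turn.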